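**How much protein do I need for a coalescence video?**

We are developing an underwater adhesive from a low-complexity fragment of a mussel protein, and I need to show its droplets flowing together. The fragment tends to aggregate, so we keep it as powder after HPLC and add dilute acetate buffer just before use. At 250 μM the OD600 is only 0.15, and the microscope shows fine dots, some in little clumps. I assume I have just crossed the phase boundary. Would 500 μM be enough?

**Best answer**

Most people would double the protein, reasoning that the droplet volume fraction is (C − Csat)/(Cdense − Csat), with C the total, Csat the saturation and Cdense the dense-phase concentration. But that gives only the amount of dense phase at equilibrium. It cannot tell you whether droplets will merge or how cloudy they will look.

When a sticky fragment goes straight from powder into buffer, a high concentration can halt growth before you reach the microscope. Turbidity depends on both size and number, so your weak reading could come from a sample far above saturation. I would try less protein.

1. Mix your sample with an equal volume of the same acetate buffer and watch for several minutes. If it gets cloudier or the dots grow, you were probably too high. Actual merging may need further dilution.
2. Find the lowest concentration that gives droplets in fresh preparations, then double repeatedly. You might try 8, 16, 32, 64 and 128 μM. Only one of these may work well.
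3. Bring every tube to the same final pH. Acid left over from HPLC increases with the mass of powder.
4. Film each at a fixed time after dissolving. Pick by diameter and by the share of touching pairs that become one sphere. The milkiest tube may contain droplets that only stick.
5. Before dismissing the clumps as aggregates, consider their response to dilution and run a thioflavin T time course. Droplets can stop fusing long before amyloid appears. Make your video during the lag phase.
6. If your demonstration allows additives, try about 20 ng/μL yeast RNA and judge it by microscopy. It can restore fusion in a domain from an RNA-binding protein, though it may do nothing for yours.

This advice rests on slim evidence from a different protein, and the mechanism is unsettled. Your series will show whether your fragment simply makes bigger droplets as you add more. Repeat it whenever the salt, pH, construct or preparation changes.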